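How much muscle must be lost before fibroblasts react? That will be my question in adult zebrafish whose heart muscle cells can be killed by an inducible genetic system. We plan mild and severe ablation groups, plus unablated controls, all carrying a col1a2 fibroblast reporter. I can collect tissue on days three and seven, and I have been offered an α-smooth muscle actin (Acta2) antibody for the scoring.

Ordinarily I would count Acta2-positive cells, but that assumes responding fibroblasts make it. After surgical resection, adult zebrafish heart fibroblasts respond without detectably inducing it. Whether ablation works likewise is an open question; if so, I could mistake a response for none.

I will co-stain Acta2, reporter and nuclei in a few day-seven hearts per group, excluding vessels. Double-positive counts will qualify only if Acta2 rises mainly in labelled cells. Meanwhile, I will compare groups by reporter-positive counts on both days and by the activation transcripts postnb and fn1a/b in fibroblasts pooled with the heart's outer layer.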